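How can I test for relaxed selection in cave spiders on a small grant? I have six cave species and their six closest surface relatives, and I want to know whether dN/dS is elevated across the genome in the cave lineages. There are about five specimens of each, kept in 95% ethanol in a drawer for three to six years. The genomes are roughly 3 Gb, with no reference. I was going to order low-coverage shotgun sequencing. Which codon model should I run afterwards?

A branch model will do, but your alignments matter more. Shallow sequencing of 3 Gb genomes buys mostly noncoding DNA and disconnected exons, leaving few genes comparable across twelve species.

Sequence RNA from the spiders in your drawer. Years at room temperature need not have ruined it, probably because 95% ethanol removes the water that degradation requires. Good extracts can deliver a few thousand shared single-copy genes and close to 90% BUSCO recovery, though some genes may be partial. Nobody can promise you a success rate, so test a few specimens first, your oldest among them, and hold back vouchers and spares.

At the bench, dry one whole spider per species on filter paper and crush it to powder in a tube over liquid nitrogen. Isolate total RNA in 900 µl of TRIzol, with 8 µl of glycogen as carrier, increasing the volumes for large spiders. Run a Bioanalyzer Pico chip and rank extracts by overall fragment sizes, as arthropod 28S rRNA often splits naturally and skews the score. Take the best through low-input cDNA synthesis, amplification, and Nextera XT. Use a two-sided bead cleanup to retain 500–700 bp, and read 250 bp from both ends. Output equivalent to one HiSeq 2500 rapid lane should cover twelve libraries.

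At the computer, run Trinity or rnaSPAdes, then CD-HIT at 90% identity, and call coding regions on the longest transcripts. Remove prey and microbes, which could masquerade as fast-evolving genes. Inspect complete and fragmented BUSCOs separately, check for coverage piling up at 3′ ends, and reassemble subsets of reads to judge depth. Find orthologs with HaMStR and curated arachnid OrthoDB groups (E-value below 1e-20), and compare them with de novo OMA groups. Build the tree from alignments of 200 or more amino acids with no more than 50% missing data.

Finally, make codon alignments and compare a single dN/dS ratio against separate cave and surface ratios. Save DNA sequencing or another caving trip for species that fail repeatedly.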